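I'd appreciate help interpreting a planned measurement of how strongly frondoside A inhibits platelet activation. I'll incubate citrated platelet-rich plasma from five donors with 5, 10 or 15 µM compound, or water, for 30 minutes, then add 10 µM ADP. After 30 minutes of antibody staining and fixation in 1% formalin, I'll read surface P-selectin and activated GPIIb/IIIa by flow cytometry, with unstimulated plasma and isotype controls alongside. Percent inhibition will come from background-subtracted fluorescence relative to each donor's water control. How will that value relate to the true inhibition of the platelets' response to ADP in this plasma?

Frondoside A is a saponin, so the first thing to consider is whether it could damage platelets and leave them unable to respond. Such compounds bind membrane cholesterol and can lyse washed cells at micromolar concentrations. Your platelets, however, are in plasma, with roughly 600 µM albumin and millimolar lipoprotein cholesterol competing for at most 15 µM compound. The free concentration should be much lower than the nominal one.

To mimic substantial inhibition, a comparably large fraction of platelets would have to become unresponsive while staying in your gate. Fully lysed cells would mostly leave it, and permeabilised ones would tend to expose granule P-selectin to the antibody, raising that signal. Killing is therefore an unlikely explanation for a fall in both markers here. Stable platelet counts and scatter, with calcein retention at 15 µM, would readily confirm this.

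ADP-induced GPIIb/IIIa activation can also wane during staining. With identical timing, a proportional loss cancels in the ratio to the water control, and P-selectin provides a more persistent readout alongside it.

Your percent inhibition should therefore be a good approximation of the true inhibition of these two responses in this plasma. Subtract the unstimulated signal, calculate each marker separately within each donor, and report the values for 10 µM ADP at the nominal frondoside A concentrations used.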